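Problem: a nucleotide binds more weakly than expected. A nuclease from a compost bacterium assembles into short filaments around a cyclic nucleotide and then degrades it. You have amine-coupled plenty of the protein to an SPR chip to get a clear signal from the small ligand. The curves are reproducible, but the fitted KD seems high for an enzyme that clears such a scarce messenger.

Most people first load a fresh chip with more protein, hoping that assembly will tighten binding. However, crowding lets neighbours form active enzyme, and the fit counts departing cleavage products as dissociation. Binding can look tens of times weaker.

Instead, prepare about six surfaces from twofold protein dilutions. On each, measure the native ligand and an analogue confirmed by HPLC to resist cleavage. Report the native KD where it plateaus at low density, checking that the analogue agrees. Evidence for this effect is narrow, so confirm that only the native KD shifts with density.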